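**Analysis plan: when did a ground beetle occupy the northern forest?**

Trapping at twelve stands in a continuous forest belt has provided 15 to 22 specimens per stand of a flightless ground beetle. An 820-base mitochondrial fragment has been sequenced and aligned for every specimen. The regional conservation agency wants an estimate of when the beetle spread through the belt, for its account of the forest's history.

Pairwise sequence differences can retain a separate peak from each of two past expansions. A single spatial expansion fit tends to follow the dominant peak and may escape rejection, so stands with a common history can receive very different dates.

We will therefore inspect observed and expected curves for every polymorphic stand before interpreting τ. We will also pool stands, since any one can lose a peak by chance. Because structure can create pooled peaks, these must recur within stands to count.

One consistent, well-fitted nonzero peak will be dated from τ and its bootstrap interval. Two recurring peaks, or two groups of τ values, will instead trigger spatial simulations of single and successive expansions, with 1,000 replicates each at our sample sizes. We will judge agreement from the means, 95% envelopes and individual replicates.

Each supported mode will be multiplied by generation time in years and divided by 2μ × 820, where μ is the rate per site per generation. Reported ranges will cover stands and plausible rates. Two-event dating is only lightly tested, so haplotype maps and nuclear markers will be used to check for old subdivision or secondary contact.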